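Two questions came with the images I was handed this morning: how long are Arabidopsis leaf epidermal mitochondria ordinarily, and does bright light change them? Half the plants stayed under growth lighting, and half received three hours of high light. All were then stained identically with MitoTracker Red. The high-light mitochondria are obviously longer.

I can answer the second question, since a strong change between identically stained groups remains informative. My controls cannot answer the first, because the dye itself may have inflated their lengths.

I will repeat both light treatments on unstained plants expressing mitochondrial GFP, stay within the epidermis, and average each group's plant medians. Those controls will give ordinary length, and the difference will give the size of the response. The dye's contribution is poorly established, so meanwhile I will report elongation under high light without claiming a native baseline.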